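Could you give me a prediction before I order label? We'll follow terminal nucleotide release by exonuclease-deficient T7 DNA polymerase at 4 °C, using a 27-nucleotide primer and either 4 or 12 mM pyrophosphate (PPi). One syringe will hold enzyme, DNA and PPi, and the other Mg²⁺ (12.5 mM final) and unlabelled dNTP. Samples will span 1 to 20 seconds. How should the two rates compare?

Your higher concentration invites two equilibrium calculations, one for solubility and one for how much cofactor remains free. Either can mislead about a rate. Equilibrium may arrive after the measurement has ended, and weakening a fast step matters little while a much slower one sets the pace.

Both calculations would predict trouble at 12 mM, which exceeds the roughly 5 mM solubility limit and nearly matches your magnesium. You might abandon a perfectly good point. But Mg-PPi needs about 30 seconds to precipitate, and your ingredients first meet at time zero. Also, reverse chemistry, at 140 s⁻¹, far outruns nucleotide release, at 1.7 s⁻¹, which is probably why the competition for metal has so little effect.

Expect 12 mM to be about 1.6 times faster than 4 mM, at roughly 0.14 against 0.08 s⁻¹. Don't multiply that prediction by metal occupancy, which can make it threefold too low. Keep your syringe arrangement, time the onset of turbidity in your buffer, and check for single exponentials. If late points stall, suspect precipitate. If even the early rate falls at 12 mM, repeat with more Mg²⁺ to test for depletion.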